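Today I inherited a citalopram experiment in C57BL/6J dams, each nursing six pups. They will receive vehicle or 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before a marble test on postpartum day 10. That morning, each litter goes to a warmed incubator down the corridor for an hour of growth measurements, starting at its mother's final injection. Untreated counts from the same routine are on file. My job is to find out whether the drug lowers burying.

My first question with nursing mice is whether the controls will bury anything. When pups are in the cage, dams of this strain cover only about one of twenty marbles, and a new cage does not help. Drug and vehicle then look alike whether or not the drug works.

Here, though, the litters are down the corridor for an hour. Thirty minutes of acclimation and twenty of testing fit inside that hour, so every dam is already alone and away from pup calls. The regimen also suits dams: it can bring their burying close to the pups-present level even though it may do nothing in nulliparous females. I can run the experiment as planned.

First I will check group size against the counts on file, using about 16 × (SD / expected difference)² dams per group for 80% power. Then I will randomize the dams and begin dosing.

On day 10, each dam goes straight from her last injection into a cage holding 5 cm of sawdust. After 30 minutes I will add 20 marbles, and 20 minutes later I will lift her out. A blinded scorer will count marbles covered by two-thirds or more. Staggered starts will keep everyone's separation time equal, and the pups will return on schedule.

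I will make the usual check that vehicle counts are comfortably above zero and compare the two groups directly. To assess sedation, I will compare rotarod and activity results with those of vehicle dams, since mothers normally move less than nulliparous mice.

Support for this dose comes from a single laboratory, so our own comparison may or may not show a decrease. With a healthy vehicle baseline, I can read either result in the ordinary way, alongside its confidence interval. I will label the outcome as burying during pup separation.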